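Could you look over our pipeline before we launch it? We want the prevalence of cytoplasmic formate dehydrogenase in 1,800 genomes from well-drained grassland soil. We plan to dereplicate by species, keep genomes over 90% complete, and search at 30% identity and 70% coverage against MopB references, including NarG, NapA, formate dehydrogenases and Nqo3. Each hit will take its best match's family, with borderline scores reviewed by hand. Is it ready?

The step I would examine is the one where a score for a whole protein becomes a statement about its function. Such a score adds up hundreds of positions. A relative that retains the architecture but has lost one indispensable residue can therefore score as well as a working enzyme.

Your genomes will be full of such a relative. Aerobes commonly carry complex I, whose Nqo3/NuoG subunit shares the fold and N-terminal iron-sulfur domains of NAD-dependent formate dehydrogenase but lacks its catalytic metal cofactor. Miscounted copies would make formate metabolism look more widespread than it is.

At your thresholds, having Nqo3 among the references doesn't prevent this, and reviewing only borderline scores leaves the confident mistakes in place. Before reporting prevalence, you need to check the metal ligand in every hit.

Search the nucleotide sequences and translate the full genes, preserving selenocysteine codons, which annotation software often reads as stops. Align all candidates with characterized enzymes and Nqo3, and locate the ligand column from an enzyme of known structure, keeping it distinct from the iron-sulfur cysteines. Retain sequences with cysteine or selenocysteine there, exclude well-aligned ones with neither, and mark fragments or ambiguous alignments as unresolved. Then divide the genomes with a retained sequence by the number surveyed. Report that figure with and without the unresolved candidates, alongside the fraction of hits excluded.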